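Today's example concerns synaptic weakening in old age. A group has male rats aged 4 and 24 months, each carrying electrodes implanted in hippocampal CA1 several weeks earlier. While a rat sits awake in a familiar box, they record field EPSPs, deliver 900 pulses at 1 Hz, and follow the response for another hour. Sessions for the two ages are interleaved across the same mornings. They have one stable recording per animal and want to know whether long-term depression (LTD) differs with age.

Some of you will want to ask how long the tissue rested. That is a good question whenever this protocol is applied to acute slices. After dissection, LTD can take hours to become fully expressible, and aged slices take longer. Two groups tested at four hours can therefore show a gap that has largely closed by six. With slices, you would start the train about 5–7 hours after dissection and check that both ages had reached a plateau.

But look at where these electrodes are. They sit in an awake animal that had its surgery weeks ago. Nothing has been sliced, so there is no recovery from slicing for the older group to lag in. Keeping a rat in the box for five extra hours would correct nothing, and we can analyze the recordings in the ordinary way.

First, apply the same quality criteria to both ages. You want a steady baseline, comparable test stimulation relative to each animal's response range, and a similar behavioral state throughout.

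Second, average the field EPSP slope over the baseline, and again over an interval fixed in advance, such as 30–40 minutes after the train.

Third, calculate percentage LTD for each rat as 100 × (1 − later slope / baseline slope). A response that settles at four fifths of its baseline has been depressed by 20%.

Fourth, compare the ages with the rat as the unit. With one value per animal, Welch's t test will usually do. Report the difference and its confidence interval, and show the individual points.

Finally, if you want to call the depression NMDA receptor-dependent, confirm that an antagonist blocks it.

Should the old rats show less LTD, read that as an age difference under this protocol. The group can go ahead with the data it has.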